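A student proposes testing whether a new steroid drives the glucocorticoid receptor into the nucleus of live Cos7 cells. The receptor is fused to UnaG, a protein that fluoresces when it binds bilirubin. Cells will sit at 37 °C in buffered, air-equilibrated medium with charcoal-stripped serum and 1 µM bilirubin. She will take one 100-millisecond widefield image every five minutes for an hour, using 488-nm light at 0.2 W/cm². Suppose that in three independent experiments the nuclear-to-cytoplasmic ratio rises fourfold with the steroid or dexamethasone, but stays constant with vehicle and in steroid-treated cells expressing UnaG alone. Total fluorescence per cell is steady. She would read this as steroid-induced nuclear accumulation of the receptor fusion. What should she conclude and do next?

Reading fluorescence as protein location requires the tag to report equally well over time and across compartments. That is familiar ground for GFP, whose chromophore is built in, but UnaG depends on a bound ligand, so the assumption deserves examination.

Bilirubin supply could be limiting, particularly as charcoal stripping removes it from serum. Here it is added back at 1 µM, and UnaG is known to bind it very tightly. Serum albumin will lower the free concentration, but a changing supply should alter total fluorescence, which is steady.

Light could also distort the signal, because excitation can destroy bound bilirubin and fresh ligand must then replace it. Each exposure delivers only 0.02 J/cm², however, or about 0.26 J/cm² across thirteen frames, with five minutes between them. This is a very gentle dose, making appreciable bleaching or phototoxicity unlikely. Vehicle cells receive the same illumination and show no change in ratio.

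The steroid might fluoresce, change the brightness of UnaG in one compartment, or round the cells enough to alter a widefield ratio. Each of these should also affect steroid-treated cells expressing UnaG alone, and their ratio stays constant. Selective destruction of cytoplasmic fusion protein could raise the ratio without any import, but a fourfold rise by that route should lower total fluorescence noticeably. Redistribution explains both observations much more simply.

Dexamethasone shows that the fusion responds as a glucocorticoid receptor should, and three independent experiments make a chance result improbable. No alternative examined fits the controls, so no additional validation is needed for the stated claim.

The student can conclude with high confidence that the steroid induces nuclear accumulation of the receptor fusion in live Cos7 cells. Whether it binds the receptor directly or activates transcription is a separate question, since antagonists can also drive nuclear entry. She should report the result as proposed and move on to a concentration series with the same imaging protocol to establish potency.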